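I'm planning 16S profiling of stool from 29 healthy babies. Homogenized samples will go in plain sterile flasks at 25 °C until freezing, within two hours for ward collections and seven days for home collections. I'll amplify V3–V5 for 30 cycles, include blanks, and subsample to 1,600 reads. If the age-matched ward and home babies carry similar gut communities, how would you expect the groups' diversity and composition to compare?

The part I keep coming back to is the time before freezing. Stool in a plain flask is still a living culture. Two hours at 25 °C changes little, but up to seven days allows many generations of growth. Infant stool often contains Enterobacteriaceae and enterococci, which grow well at that temperature and tolerate the air mixed in by homogenizing. Strict anaerobes will mostly stall, and even where their DNA survives, their share of the reads will fall as others multiply.

Would that wash out in the comparison? No, because only the home samples get the long wait. Blanks detect contamination, and subsampling equalizes depth, but neither restores the original proportions. At 1,600 reads, a bloom could also push rarer taxa below detection. The size of the shift will vary with each baby's starting community and the actual delay, and you couldn't separate it from a real effect of living at home.

I'd give both groups the same DNA-stabilizing tubes, or have parents freeze samples promptly and return them frozen. Splitting a few ward samples between immediate freezing and a week at 25 °C would measure the distortion.

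As planned, I'd expect the groups to look different even if the babies' guts are alike. Home samples would probably show more facultative organisms, proportionally fewer strict anaerobes, and lower evenness and observed richness, all as a result of storage.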